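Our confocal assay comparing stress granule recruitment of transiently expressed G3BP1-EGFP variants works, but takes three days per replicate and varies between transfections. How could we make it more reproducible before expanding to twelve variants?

I'd replace transient transfection with stable, doxycycline-inducible lines before expanding. G3BP1 overexpression nucleates granules by itself, so differences in expression are probably your main source of variation. Making the lines takes about a month, but each replicate then needs only overnight induction and a day of staining and imaging.

Put the variants in an all-in-one Tet-on lentiviral vector, transduce at an MOI of about 0.3 so most transduced cells carry one copy, and keep selected pools. Titrate doxycycline over roughly 10 to 500 ng/mL, aiming for endogenous levels by western blot and no granules without stress. If you already have Flp-In T-REx cells, use those, since every variant lands at the same locus. Ideally, use a G3BP1/2 double knockout background, because endogenous protein can dimerize with a defective variant and carry it into granules. That makes the assay a test of granule assembly too, so keep parental cells if your question is recruitment to existing granules.

While recloning, switch to monomeric EGFP (A206K), since EGFP self-associates weakly where concentrated and might affect variants unequally. If a variant accumulates more than wild type, recheck both with an unrelated monomeric tag before interpreting it.

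Run all variants together in a glass-bottom 96-well plate at about 70% confluence, with wild type, the tag alone and unstressed controls. Treat with 0.5 mM sodium arsenite for 45 minutes, adding a 0.1 to 0.2 mM condition to reveal subtle defects, then fix in 4% paraformaldehyde for 15 minutes. Use a multichannel pipette to keep timing consistent.

Stain for an independent marker such as eIF3b and segment granules on that channel in CellProfiler, since segmenting on GFP misses poorly recruited variants. With fixed, nonsaturating settings, measure the background-subtracted granule-to-cytoplasm GFP ratio and the fraction of cells with granules. Aim for 100 or more cells per condition on three separate days, treating days as your replicates.

Before cloning, plot recruitment against total GFP per cell in your existing images. If replicates agree at matched brightness, expression is the culprit, and gating on a narrow intensity window is a workable fallback. If they still disagree, standardize cell density and stress timing first.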